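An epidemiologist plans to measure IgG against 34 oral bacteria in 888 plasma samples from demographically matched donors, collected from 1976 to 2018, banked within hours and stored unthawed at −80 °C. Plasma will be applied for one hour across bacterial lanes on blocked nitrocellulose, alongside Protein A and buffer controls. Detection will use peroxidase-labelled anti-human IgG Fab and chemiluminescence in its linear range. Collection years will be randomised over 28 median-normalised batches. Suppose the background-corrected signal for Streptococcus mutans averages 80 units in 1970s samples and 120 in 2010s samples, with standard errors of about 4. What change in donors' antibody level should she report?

In this immunoblot, plasma IgG binds to bacteria immobilised on the membrane, and the labelled secondary antibody produces light in proportion to the IgG retained. Within the linear range, background-corrected signal is therefore a relative measure of antibody binding. Randomising collection years across batches prevents run-to-run variation from posing as a time trend, and scaling each batch by its median preserves the contrast between old and recent samples.

The one thing that necessarily tracks collection year is time in the freezer, so it is natural to ask whether the older IgG has decayed. To explain this result, the 1970s samples would have to have lost a third of their binding activity relative to the recent ones. IgG is a very stable protein, and at −80 °C proteolysis and chemical breakdown are almost halted. The usual causes of damage are slow processing, warm storage and repeated thawing, and these samples were banked within hours and never thawed. A loss of anything like a third is implausible, so storage does not change the interpretation.

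The difference is 120 − 80 = 40 units, which is 50% of the earlier mean. Its standard error is √(4² + 4²), or about 5.7 units, giving a 95% confidence interval of roughly 29 to 51 units. The difference is about seven standard errors, so it would comfortably survive correction for testing 34 bacteria. Allowing for uncertainty in both means, the ratio is 1.5, with an interval of roughly 1.3 to 1.7.

She should report that mean plasma IgG reactivity to Streptococcus mutans was about 50% higher in donors from the 2010s than in matched donors from the 1970s, rising from 80 to 120 assay units.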